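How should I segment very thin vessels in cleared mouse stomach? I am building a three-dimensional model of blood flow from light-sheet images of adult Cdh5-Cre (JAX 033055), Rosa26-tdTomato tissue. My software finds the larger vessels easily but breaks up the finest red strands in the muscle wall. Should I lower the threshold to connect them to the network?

Those strands may be sensory axons. Your driver also recombines in nearly all nodose and lumbar dorsal root ganglion neurons, probably during transient embryonic expression, while sparing sympathetic stellate neurons. Nodose axons supply the stomach, so lowering the threshold could create false vascular connections.

Stain for CD31 and model only positive tubes. Because the evidence across reporters is limited, confirm by counting red NeuN-positive cells in your own nodose sections. Tie2-Cre offers an endothelial comparison that spares dorsal root ganglion neurons, but inspect its nodose ganglia before relying on it here.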